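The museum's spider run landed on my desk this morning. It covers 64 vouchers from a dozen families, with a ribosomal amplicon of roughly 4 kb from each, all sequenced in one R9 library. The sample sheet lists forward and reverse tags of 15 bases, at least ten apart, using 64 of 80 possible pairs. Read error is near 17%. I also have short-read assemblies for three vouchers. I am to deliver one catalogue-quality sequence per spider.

These reads began as separate PCRs, were mixed in one tube, and passed through pores that garbled about one base in six. The tags are my only record of ownership, and they are just as garbled, averaging two or three errors each.

On paper, 2k + 1 ≤ d lets me correct four errors at a distance of ten. But some tags will have more than four, indels can shrink the real distance, and a permissive search may match beside the tag. I would gain depth while putting one spider's reads in another's bin. Polishing may not rescue that, and error could grow by an order of magnitude.

So my main decision is to insist on both tags, each within two edits. I will set primer matching independently.

Next I will filter on quality and length and tally each voucher. Thirty reads is my floor, and 100 or more is my goal. Anything under the floor gets a pass at three edits. Whatever still falls short goes back for sequencing, without a pass at four.

Then I will cluster each bin. Other spiders from this run would suggest crossover. Fungi, mites or prey could be real co-amplification, which tighter matching cannot cure. After that I can draft and polish.

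Support for these exact thresholds is thin, so I want my own checks. I will sort at one through four edits, track the share of reads in the 16 unused pairs or wrong taxa, and stay below any jump. I will score the three reference vouchers with and without indels, hoping for 0.1–0.2% error. If a deep consensus shifts under looser sorting, I will suspect the loose one.

Last, I will rebuild those three from repeated random draws at several depths. If error is still declining at our coverage, I will request more sequencing. Should read losses prove painful, I will propose better-separated tags of 20–30 bases for the next batch.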